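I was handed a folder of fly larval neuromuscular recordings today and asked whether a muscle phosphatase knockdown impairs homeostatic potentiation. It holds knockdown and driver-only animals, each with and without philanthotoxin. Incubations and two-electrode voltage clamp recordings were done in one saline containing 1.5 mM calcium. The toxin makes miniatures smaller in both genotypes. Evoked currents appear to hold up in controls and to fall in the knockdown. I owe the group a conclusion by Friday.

Could this apparent block be misleading? That worry arises with recordings at 0.3–0.5 mM calcium, where potentiation can be induced but fail to show, only to reappear at physiological calcium. These larvae were both incubated and recorded at 1.5 mM, so that explanation does not apply. They were also clamped, which takes care of nonlinear summation. I can analyze the folder as it stands.

For each muscle, I will divide mean evoked current by mean miniature current to get quantal content. Then I will compare treated with untreated muscles within each genotype, and test whether the toxin's effect differs between genotypes. If miniatures drop to half, a fully compensating synapse should release twice as many quanta. I will also put the two untreated groups side by side to see whether baseline release has changed.

If controls raise their quantal content and the knockdown does not, I will tell the group that the gene is needed in muscle for acute potentiation at 1.5 mM calcium. That leaves the failing stage open, but it answers their question without further recordings.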